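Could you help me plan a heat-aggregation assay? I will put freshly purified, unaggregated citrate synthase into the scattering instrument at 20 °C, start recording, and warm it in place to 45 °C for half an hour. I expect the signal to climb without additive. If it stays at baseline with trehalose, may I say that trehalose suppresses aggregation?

Yes. Flat traces mislead when aggregates form before the first reading and then stop growing, as can happen during freezing and thawing. In that situation, you need to measure how much protein sediments. Your enzyme starts unaggregated and is observed throughout heating, so aggregate formation would appear as a rise.

Run samples with and without trehalose at the same protein concentration and heating rate, and subtract their respective buffer blanks. Where the control climbs and the trehalose sample remains at baseline, report that trehalose suppresses detectable aggregation under those conditions.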